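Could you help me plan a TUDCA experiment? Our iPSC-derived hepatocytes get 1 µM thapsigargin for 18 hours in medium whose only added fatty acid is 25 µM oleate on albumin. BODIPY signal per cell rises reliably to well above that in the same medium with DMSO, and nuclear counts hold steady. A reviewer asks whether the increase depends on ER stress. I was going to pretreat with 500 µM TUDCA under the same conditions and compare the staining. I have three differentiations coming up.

Your planned comparison is the right one. Chaperone rescue can disappear when a cocktail contains a heavy palmitate load, around 200 µM, and much of the lipid forms without the stressor. Your medium has no added palmitate, and your DMSO wells already show that thapsigargin adds a clear signal. You can keep your conditions as they are.

1. Set up four groups in your oleate medium: vehicle, TUDCA, thapsigargin, and TUDCA plus thapsigargin. Use triplicate wells, match the solvent and albumin throughout, and include your usual carrier control.
2. Add 500 µM TUDCA ahead of the thapsigargin, using the same interval each time, and leave it in during treatment.
3. Collect RNA from a duplicate set of wells about 4 hours after adding thapsigargin. Measure CHOP and spliced XBP1 then, because the response may have faded by the time you stain.
4. Stain at 18 hours and image all groups with identical settings. Report lipid per cell, and make sure the TUDCA groups keep their nuclei too.
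5. Compare thapsigargin with and without TUDCA as your main test. To express the effect as a fraction rescued, divide that difference by the difference between thapsigargin and vehicle. Check whether TUDCA lowers the vehicle baseline as well, which could indicate a more general effect on lipid handling.
6. Repeat in all three differentiations, treating each differentiation as one biological replicate.

If lipid and stress markers both fall, tell the reviewer that the data support a contribution from ER stress, while acknowledging that TUDCA has other actions. If the markers stay high, the chaperone has not done its job and unchanged staining settles little. If the markers fall clearly but lipid does not, report that relieving stress to this degree did not reduce accumulation.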